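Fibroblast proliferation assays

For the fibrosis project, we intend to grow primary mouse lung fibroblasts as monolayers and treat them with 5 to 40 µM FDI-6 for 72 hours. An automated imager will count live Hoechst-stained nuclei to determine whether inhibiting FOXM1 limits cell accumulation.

1. Overlay Hoechst, the live-cell stain calcein and transmitted light in top-dose and vehicle wells at 72 hours. In 786-O kidney cancer gels, three days of 135 µM FDI-6 leaves about half the cells without visible nuclei. Whether fibroblasts follow suit is unsettled, but it would exaggerate growth inhibition.

2. If only treated cells lack nuclei, try counting bodies, verified by blinded manual counts. Report undetectable and fragmented fractions beside nuclear size, which omits unstained cells.

3. If nearly every cell shows one nucleus in all conditions, keep counting nuclei.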